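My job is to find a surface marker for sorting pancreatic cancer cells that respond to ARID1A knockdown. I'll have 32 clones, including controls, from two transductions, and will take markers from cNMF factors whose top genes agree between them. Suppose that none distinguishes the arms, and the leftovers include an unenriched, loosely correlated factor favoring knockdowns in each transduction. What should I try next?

Before sequencing more, I should look at the agreement requirement, which eliminates candidates without any other test. If some true cases can't meet a condition, more data won't rescue them. Maize geneticists meet this when they require one fertility-restoring mutation in every fertile plant: some plants are fertile through another mutation, and the right gene gets struck off.

I'm also assuming that one outcome means one set of genes. If responding cells each derepress their own selection, I'd wrongly conclude that nothing responds. Grabbing the leftover factor's top surface gene could mislead me too, by capturing a small subset that I'd mistake for a shared state.

So I'll test whether that factor is an axis of variability, which can recur with different genes. I'll calculate similarity among its top 5% of cells and, for clones with at least 20 cells, correlate usage with dispersion. Against factors from 30 gene-wise shuffles, similarity should be low and the correlation high, including at matched depth. I'll also request ATAC data to see whether peak entropy rises with usage. If these agree, I'll report heterogeneous responders and select whole clones by usage, since a single marker is unlikely to collect them.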